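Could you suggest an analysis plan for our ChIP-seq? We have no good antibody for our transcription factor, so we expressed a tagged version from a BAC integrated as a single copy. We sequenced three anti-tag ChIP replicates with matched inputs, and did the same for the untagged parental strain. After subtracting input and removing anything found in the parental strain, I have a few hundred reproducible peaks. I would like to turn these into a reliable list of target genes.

Before assigning genes, set aside every peak in the genomic interval that the BAC came from.

Wherever the BAC integrated, its reads align to that interval, flanking genes included. One extra copy raises autosomal coverage 1.5-fold. If ChIP and input both rise by a factor c, subtraction leaves c × (ChIP − input), so weak background can cross your threshold. The parental strain lacks the extra copy and cannot be trusted to remove these calls. They can make up a quarter or so of a short list.

1. Get the clone's full coordinates in your assembly. If necessary, align its end sequences or find the raised plateau in tagged versus parental input.
2. Count the peaks inside. Compare this with N × L/G, where N is total peaks, L is clone length and G is mappable genome size. Since real sites cluster, also count equally long flanking windows. If density and motif frequency both prove ordinary, flagging may suffice.
3. Otherwise, exclude the whole interval, even its strongest peaks. Reproducibility is no defense, because all three replicates carry the BAC.
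4. Derive the factor's motif from the remaining peaks.
5. Restore a peak only on independent evidence, such as a strong motif match near a distinct summit. Check how often random windows of the same size in the interval match, since a common motif says little. Leave the rest unresolved, including any at the factor's own gene.
6. Confirm that no pile-up remains between the clone's ends and that the excluded peaks are comparatively motif-poor.
7. Now assign genes and test enrichment. Report the interval and which peaks you excluded and restored.

The evidence for this approach is limited. Copy number is the likely cause but is unproven, and you may lose real sites that lack the motif. Comparing ChIP/input ratios between strains should cancel c and is preferable, but recount the interval to see whether it worked.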